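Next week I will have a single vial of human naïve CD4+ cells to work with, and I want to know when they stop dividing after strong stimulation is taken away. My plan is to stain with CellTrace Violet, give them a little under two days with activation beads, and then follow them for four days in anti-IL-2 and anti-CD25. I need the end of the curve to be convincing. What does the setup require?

Each dye peak comes from cells that have divided a given number of times and are still alive at harvest. My last points therefore depend on survival, and blockade will kill some of my cells, partly by depriving them of IL-2 signal. With one vial, I can't just seed more.

My instinct is to keep all IL-2 out in case it prolongs division. That would waste cells, because 31.6 U/mL given with these blockers improves survival without detectably adding divisions.

So I'll activate for 42 hours at one bead per cell with 100 U/mL IL-2, pull the beads, and wash twice. My main wells will get MQ1-17H12 at 5 µg/mL, basiliximab at 1 µg/mL, and IL-2 at 31.6 U/mL. I'll also set aside antibody-only and plain-medium wells.

Counting beads will give me daily live numbers, which I'll convert to C_i = count in generation i divided by 2^i. Against antibodies alone, I expect a larger late ΣC_i and the same mean, Σ(i × C_i)/ΣC_i. If my mean runs high, I'll try less IL-2 next. Otherwise, I'll build the curve from the supplemented wells.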